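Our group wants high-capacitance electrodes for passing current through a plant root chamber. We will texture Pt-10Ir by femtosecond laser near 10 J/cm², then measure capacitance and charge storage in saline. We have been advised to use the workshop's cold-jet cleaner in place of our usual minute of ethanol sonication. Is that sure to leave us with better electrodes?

Start with what the measurement sees:

Tested surface = laser-made texture + deposited particles − whatever cleaning removes.

Your usual routine assumes that the last term contains only particles. At your fluence, a minute of ethanol sonication also takes chunks of texture up to about 10 µm long. A final image shows only the left side of the equation, which still looks well textured, so the subtraction is easily missed.

You therefore need a cleaner that clears loose particles while taking smaller pieces of the structure. A CO₂-snow jet does this, with losses up to about 4 µm long.

So yes, provided the workshop's jet is CO₂ snow. For your alloy and fluence, it retains more capacitance than sonication, with similar short-term stability of shape. Charge storage is generally higher as well, though not in every case. That answer does not extend to months of service.

Pattern each electrode one section at a time, and spray each completed section with the nozzle about 30° to the stage. Leave out the bath.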